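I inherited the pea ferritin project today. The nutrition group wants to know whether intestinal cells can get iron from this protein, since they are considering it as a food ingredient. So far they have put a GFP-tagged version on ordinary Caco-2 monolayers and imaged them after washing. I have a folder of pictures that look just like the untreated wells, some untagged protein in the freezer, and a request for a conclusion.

I should test whether the untagged protein relieves iron starvation. With perhaps one GFP per thousand iron atoms, useful delivery could be invisible, and GFP might itself prevent entry. These pictures can't settle either possibility.

I'll chelate, wash, verify normal vesicle uptake, and add loaded ferritin in medium without serum or transferrin. My readout will be falling transferrin receptor transcript against medium alone. Empty cages, heat-denatured cages, and an equal dose of iron salt go alongside. If intact loaded cages beat them all, I have indirect evidence that ferritin itself supplies iron.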